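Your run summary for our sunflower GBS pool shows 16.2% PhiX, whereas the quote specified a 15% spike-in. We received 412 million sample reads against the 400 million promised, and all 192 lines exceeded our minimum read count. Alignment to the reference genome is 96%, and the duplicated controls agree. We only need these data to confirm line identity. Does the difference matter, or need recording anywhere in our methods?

No, the difference doesn't matter. A 15% spike-in is a loading target, and 16.2% is well within normal variation from library quantification, pipetting and clustering efficiency. The only cost of extra PhiX is sequencing capacity, and you received more sample reads than promised. With every line above your minimum, 96% alignment and matching controls, you can go ahead with the identity checks.

You don't need to report it as a deviation. Keep the run summary with the project records and, if you want to mention it in the methods, write "Libraries were sequenced with a nominal 15% PhiX spike-in."

When you compare the lines, use the mismatch rate between your duplicated controls as the baseline for a true match, allowing a little more for different plants of the same line.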